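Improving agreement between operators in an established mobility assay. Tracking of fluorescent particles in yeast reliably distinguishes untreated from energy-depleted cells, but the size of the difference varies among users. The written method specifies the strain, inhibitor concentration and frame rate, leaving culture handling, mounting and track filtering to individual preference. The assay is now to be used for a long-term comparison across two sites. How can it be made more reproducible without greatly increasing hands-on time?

Standardise culture handling and the treatment medium first, and replace individual track filtering with one shared script. These changes remove the likeliest sources of variation at little cost in time.

Specify overnight exponential growth at 30°C to OD 0.3 to 0.5, with OD calibrated between sites and a common medium recipe. Fix the pH, glucose content, number of washes and time to imaging, for example 20 to 30 minutes. Residual glucose deserves particular attention, because fermentation sustains ATP when respiration is blocked. If the inhibitor is azide, ask how each operator delivers it and choose one way. Adding it directly to the culture can slow particles much more than giving it in glucose medium after a sugar-free wash, possibly through stronger cytosolic acidification. Shared frozen strain stocks and single-use inhibitor aliquots also save preparation.

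Mount cells in concanavalin A-coated glass-bottom wells with a fixed liquid volume, which avoids the variable compression and oxygen supply under coverslips. Match sample temperature, exposure and illumination. The script should fix detection rules, linking distance, minimum track length and fitting range, and report how many tracks it rejects.

Before finalising the protocol, run everyone's existing movies through that script. If the results converge, analysis was the main problem. Otherwise, have operators process one split culture on the same day to expose handling differences, then repeat at the second site.

Thereafter, include paired untreated and depleted reference samples each session, and chart both absolute mobilities and their ratio. Set acceptance limits from the first ten or so runs, and test every experimental condition at both sites.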